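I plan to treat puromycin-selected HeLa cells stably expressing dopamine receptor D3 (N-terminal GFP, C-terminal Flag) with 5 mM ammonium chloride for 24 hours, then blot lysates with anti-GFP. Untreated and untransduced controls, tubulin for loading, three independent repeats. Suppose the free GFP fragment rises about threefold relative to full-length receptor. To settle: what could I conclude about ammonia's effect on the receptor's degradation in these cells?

The N-terminal GFP faces the lumen after endocytosis, so free GFP plausibly marks endolysosomal cleavage. Could the tags themselves explain the response? They might influence baseline trafficking, but treated and untreated cells carry the same construct, so the difference is due to treatment. Tag dependence would matter when extending the result to native D3, whereas the question here concerns these cells.

A reproducible threefold rise, with the band absent from untransduced cells, supports the conclusion that ammonium chloride alters this receptor's degradative processing, making its GFP fragment accumulate. Report it as a threefold rise in the fragment-to-receptor ratio, not a faster degradation rate, because ammonia can also slow the fragment's lysosomal clearance.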